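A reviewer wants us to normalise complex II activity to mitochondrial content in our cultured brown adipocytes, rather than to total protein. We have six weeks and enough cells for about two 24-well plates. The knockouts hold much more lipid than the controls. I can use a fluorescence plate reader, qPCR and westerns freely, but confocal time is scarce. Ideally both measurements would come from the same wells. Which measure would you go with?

I'd use citrate synthase activity, which reviewers widely accept and you can measure alongside complex II in the same lysate.

- Lyse each well in about 100 µL of cold hypotonic phosphate buffer with three freeze-thaw cycles. Spin cold, remove the fat layer because it scatters light, and resuspend the pellet to retain complex II.
- Read citrate synthase at 412 nm with 0.1 mM DTNB, 0.3 mM acetyl-CoA and 0.1% Triton, starting with 0.5 mM oxaloacetate.
- Measure malonate-sensitive DCPIP reduction at 600 nm in another aliquot.

Check linearity on a few wells first, and report citrate synthase per protein too. If that differs between genotypes, corroborate it with VDAC and HSP60 westerns. The mitochondrial to nuclear DNA ratio is a fallback for scarce material, though it tracks content less reliably. I'd avoid MitoTracker Green in these wells, since it may lower the complex II activity you're measuring.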